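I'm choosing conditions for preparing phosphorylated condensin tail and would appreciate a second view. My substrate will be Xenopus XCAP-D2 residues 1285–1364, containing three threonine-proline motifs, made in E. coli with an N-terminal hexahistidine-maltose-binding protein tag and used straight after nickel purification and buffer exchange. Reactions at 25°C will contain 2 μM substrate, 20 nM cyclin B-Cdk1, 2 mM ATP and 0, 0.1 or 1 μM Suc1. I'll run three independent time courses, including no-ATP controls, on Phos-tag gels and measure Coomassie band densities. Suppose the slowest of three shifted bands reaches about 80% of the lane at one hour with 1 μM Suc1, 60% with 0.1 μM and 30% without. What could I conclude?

You could conclude that Suc1 promotes multisite phosphorylation of this tail in a dose-dependent way, and that 1 μM is the best of the conditions you tested for preparing it. Provided the three time courses agree, 80% against 30% is far beyond ordinary densitometry error.

Three shifted bands fit three threonine-proline sites, with the slowest most likely being the triply phosphorylated form. The effect also makes mechanistic sense. Suc1 binds Cdk1 and has a pocket for phosphothreonine, so once one site is modified, it can hold the substrate near the kinase while the others are filled.

Using protein straight from nickel could leave some E. coli proteins or truncated fusions in the lanes, but these would appear in the no-ATP controls, and the same substrate goes into every reaction. They would not explain an ATP-dependent ladder that moves upward with Suc1. The folded maltose-binding protein is a poor Cdk1 substrate compared with the flexible tail, and Suc1, at about 13 kDa, runs well clear of your roughly 50 kDa fusion. Coomassie staining is little affected by phosphorylation, so the band fractions are a fair measure of each form.

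For the preparation, use 1 μM Suc1 with the same kinase, substrate and ATP concentrations. One hour gives about 80% in the top band, and if your time course is still rising then, incubate longer to convert more of the remainder.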